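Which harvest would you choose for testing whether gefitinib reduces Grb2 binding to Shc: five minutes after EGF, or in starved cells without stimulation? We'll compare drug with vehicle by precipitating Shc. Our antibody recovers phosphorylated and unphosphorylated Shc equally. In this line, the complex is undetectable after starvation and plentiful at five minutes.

Unequal capture after kinase inhibition would be a natural worry, but your antibody recovers both forms alike.

Comparing stimulated samples can mislead when the signal splits a pre-existing complex, because inhibition then preserves it. For instance, EGF sheds calmodulin from overexpressed KSR1 in fibroblasts, and CGS9343B, by stopping this, leaves more bound than vehicle does. That reversal needs a complex that is present at rest and lost on stimulation. Yours is absent at rest and built by EGF, as receptor-driven phosphorylation of Shc creates Grb2 docking sites.

Take the five-minute harvest, since starved cells offer no binding to reduce. Compare gefitinib with vehicle, divide Grb2 by precipitated Shc, and read a lower ratio in the ordinary way, as less complex formed.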